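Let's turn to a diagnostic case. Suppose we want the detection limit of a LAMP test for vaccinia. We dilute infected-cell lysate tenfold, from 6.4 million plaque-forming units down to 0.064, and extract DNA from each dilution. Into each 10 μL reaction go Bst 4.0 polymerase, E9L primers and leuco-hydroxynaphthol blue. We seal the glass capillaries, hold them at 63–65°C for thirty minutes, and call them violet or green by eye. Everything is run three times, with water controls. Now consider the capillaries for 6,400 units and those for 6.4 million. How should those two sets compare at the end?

I'm comparing inputs a thousandfold apart, but the dye responds to the chemistry of amplification, as pyrophosphate ties up magnesium, so I should ask whether colour could part company with product. A false change would need the extract to shift free magnesium by something like a millimolar. Extracted DNA supplies far too little phosphate for that, and ordinary elution buffer carries little chelator. A successful LAMP reaction, meanwhile, makes millimolar pyrophosphate. Ambiguous shades could matter near the detection limit, but 6,400 units should supply thousands of genomes or more even after extraction and sampling, enough to finish within thirty minutes.

Could the top sample be overloaded? It brings more host DNA, but I'd roughly estimate tens to hundreds of nanograms per reaction, which LAMP usually tolerates, and extraction removes most lysate inhibitors.

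So I expect all three capillaries in both sets to be green and essentially indistinguishable by eye, with the waters staying violet. The 6.4 million set should turn some minutes earlier, but both reach a plateau set by the reagents, so the final colour won't reveal the thousandfold difference.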